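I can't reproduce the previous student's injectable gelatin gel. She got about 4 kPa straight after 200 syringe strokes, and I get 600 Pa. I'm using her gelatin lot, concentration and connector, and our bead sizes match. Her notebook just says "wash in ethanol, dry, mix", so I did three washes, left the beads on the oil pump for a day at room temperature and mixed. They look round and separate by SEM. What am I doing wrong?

My best bet is that the day on the oil pump left your beads slow to hydrate, and her "dry" meant in air. SEM can look perfect despite poor wetting. Put a drop of water on your powder, and on hers if any survives. It should vanish in about a second. Then compare immediate mixing with resting the beads in their water for an hour before the 200 strokes, in triplicate. Keep trapped air the same, since it stiffens the gel. If resting restores stiffness, keep that step for this batch and look to the first two causes below.

1. Your drying may differ from hers. High vacuum can slow wetting even without heat, so many strokes probably pass before the beads can stick together. Air-dry a thin layer in the hood to constant weight, allowing 24 hours at 25 °C and about 25% relative humidity, with no vacuum finish. An untrapped pump can also backstream oil, so use a cold trap whenever you pump.

2. Oil or surfactant may remain. Ethanol dissolves most emulsion oils poorly, so three washes may be too few. Wash a portion three times in acetone, or hexane for mineral oil, using ten bead volumes and resuspending fully. Grease left when the first wash evaporates on glass confirms residue.

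3. The gel may be getting warm. Your hands and 200 strokes can bring uncrosslinked gelatin near melting, at around 30 °C. Use cool liquid, pause between sets of strokes and stay near 20 °C. Warmed gel also stiffens on resting, so check a wet mount for lost bead outlines.

4. The measurements may differ. Her raw rheometer files should give the temperature, gap, frequency, strain and waiting time. Otherwise, start at 20 °C, 1 Hz and 0.5% strain, with rough plates to prevent slip.

If resting doesn't close the gap, check her files, then split one batch four ways, with and without the extra washes, each dried in the hood or on the pump. Match dry solids by drying a spare sample of each at 105 °C, since retained solvent counts as gelatin on the balance. If none approaches 4 kPa, exchange the beads into cold water and freeze-dry them. She may have meant that, and it gives porous beads that may swell quickly.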